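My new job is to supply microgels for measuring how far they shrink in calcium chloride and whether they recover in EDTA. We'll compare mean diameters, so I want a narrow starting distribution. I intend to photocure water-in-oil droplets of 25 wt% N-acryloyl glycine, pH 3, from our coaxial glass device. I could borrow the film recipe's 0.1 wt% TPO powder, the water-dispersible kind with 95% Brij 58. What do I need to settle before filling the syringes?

The powder loading matters most. Borrowing 0.1 wt% would give me a size coefficient of variation over 50%, which could bury modest shrinkage. I suspect the surfactant upsets droplet breakup, though that isn't proven. At 0.001 wt%, I can expect about 5% variation with the monomer solution at 60 µL/h and oil at 2400–3600 µL/h, and roughly 20 minutes of UV still takes conversion past 90%. I'll use 0.001 wt%, check the microgels under the microscope, and respond to any undercuring with more exposure first.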